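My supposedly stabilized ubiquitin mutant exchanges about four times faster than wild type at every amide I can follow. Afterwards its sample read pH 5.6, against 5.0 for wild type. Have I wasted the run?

No, the run is probably fine. Exchange is base catalyzed here, rising tenfold per pH unit, so an extra 0.6 units predicts almost exactly your fourfold increase. After correction, the mutant looks like wild type at these amides.

1. Recheck both samples on the same freshly calibrated meter, treating the D2O correction identically. An error of 0.1 units is worth about 0.14 kcal/mol.

2. Divide the mutant rates by four, or better, calculate protection factors using intrinsic rates for each sequence at its measured pH. This assumes EX2 exchange, which is reasonable for ubiquitin under these conditions.

3. Check which amides you followed. Ubiquitin's core can take months to exchange at room temperature, so your measurable sites may report local openings that miss a global stabilization. If their opening free energies fall well below the unfolding free energy, your mutant could still be more stable.

4. If the core barely exchanged, repeat both proteins nearer pH 7 and at 45 to 55 °C. Desalt them into one batch of deuterated 50 mM phosphate, since residual acid or salts in lyophilized protein can shift the pH.

If the core remains too slow, compare guanidine titrations by CD. Should those also match, the mutation probably isn't stabilizing.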